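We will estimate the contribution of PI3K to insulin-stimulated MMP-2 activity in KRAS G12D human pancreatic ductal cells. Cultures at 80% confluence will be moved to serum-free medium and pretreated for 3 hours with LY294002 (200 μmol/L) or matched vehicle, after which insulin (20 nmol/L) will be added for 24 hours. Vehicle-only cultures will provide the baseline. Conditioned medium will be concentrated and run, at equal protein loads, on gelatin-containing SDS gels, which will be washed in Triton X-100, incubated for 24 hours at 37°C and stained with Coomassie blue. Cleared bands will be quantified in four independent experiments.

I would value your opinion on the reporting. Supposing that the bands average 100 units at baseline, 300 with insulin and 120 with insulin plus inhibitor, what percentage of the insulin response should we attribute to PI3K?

The arithmetic is simple. Insulin adds 200 units above baseline, and only 20 of those remain with the inhibitor, so the response is reduced by 180/200, or 90%. Attributing that reduction to PI3K requires the drug to be acting mainly through PI3K in otherwise healthy cells.

Could LY294002 be lowering MMP-2 by other routes? At 200 μmol/L, this is a serious possibility. The usual cellular concentration is about 10 to 20 μmol/L, and even there the compound is imperfectly selective. At ten or more times that dose, substantial inhibition of mTOR, CK2, DNA-PK and BET bromodomain proteins is expected. These targets affect transcription, translation and survival, and 27 hours of exposure without serum may also injure the cells. Such effects could reduce MMP-2 secretion whether or not insulin acts through PI3K, exaggerating its apparent contribution.

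The controls do not separate these explanations. Matched vehicle accounts only for the solvent. Equal protein loading does not correct for toxicity, since protein leaking from damaged cells would dilute the MMP-2 in each load. There is also no inhibitor-only group, so some of the fall could reflect loss of basal secretion. Four experiments would reproduce the same ambiguity.

I would titrate LY294002 to the lowest concentration that suppresses insulin-stimulated AKT phosphorylation, measure viability, and add inhibitor-only cultures. The result should be confirmed with a structurally unrelated, more selective inhibitor, such as pictilisib, or by p110α knockdown. The insulin increments with and without inhibitor can then be compared against their own baselines.

No percentage can be assigned to PI3K from this design. You can report only that 200 μmol/L LY294002 reduced the signal by an amount equal to 90% of the insulin-induced increase.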